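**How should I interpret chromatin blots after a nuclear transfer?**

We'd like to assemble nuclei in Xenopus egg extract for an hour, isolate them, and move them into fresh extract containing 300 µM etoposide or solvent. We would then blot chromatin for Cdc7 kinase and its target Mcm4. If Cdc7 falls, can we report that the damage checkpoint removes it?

**Best answer:** Your nuclei will already be built when they meet the drug. When 300 µM etoposide enters Xenopus egg extract along with sperm, nuclei end up small and carry less Cdc7 on their chromatin, and inhibiting the checkpoint leaves that shortfall in place. Different labs get different outcomes, and whether it extends to preformed nuclei is an open question.

Prior assembly doesn't guarantee protection, since one possible cause is that trapped topoisomerase II directly interferes with Cdc7 binding. If that happens after transfer, your report would blame the checkpoint wrongly.

Divide the nuclei among four reactions containing solvent, etoposide, 5 mM caffeine, or both drugs. Caffeine inhibits the checkpoint. At several matched times, blot for chromatin Cdc7, Mcm4 and a checkpoint marker, and compare nuclear sizes. Read Cdc7 itself, because in the sperm experiment caffeine rescues Mcm4's phosphorylation shift while Cdc7 stays low.

If caffeine restores Cdc7, report the loss as checkpoint-dependent. If it suppresses the marker without restoring Cdc7, try aphidicolin as your checkpoint trigger with the same controls.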